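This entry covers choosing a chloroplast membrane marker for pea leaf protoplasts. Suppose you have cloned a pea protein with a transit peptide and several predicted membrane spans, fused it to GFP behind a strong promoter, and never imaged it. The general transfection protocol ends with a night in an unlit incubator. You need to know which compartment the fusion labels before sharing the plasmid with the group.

1. Divide one transfection between two wells, each containing 1 ml of W5. In Arabidopsis leaf protoplasts, overexpressed SCY1-GFP stays stromal in darkness although it reaches thylakoids in light. For a pea fusion this is only a risk, and a second well checks it cheaply.
2. Put one well under growth chamber lights for 12 hours during the donor plants' day. Keep the other dark at the same temperature, so that warming cannot explain a difference.
3. Treat an SSU-GFP stromal control likewise, and include TIC20-mCherry. Stroma and envelope both overlap poorly with chlorophyll, so you need references for each.
4. Spectrally unmix GFP from chlorophyll to avoid false overlap. Real overlap shows association and does not prove insertion.
5. If both wells look stromal, immunoblot for cleaved GFP and fractionate before naming a compartment.
6. If both show the same membrane, share the plasmid with the usual protocol. If only the illuminated fusion moves onto chlorophyll and the control stays put, list it as a thylakoid marker that requires incubation in light.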